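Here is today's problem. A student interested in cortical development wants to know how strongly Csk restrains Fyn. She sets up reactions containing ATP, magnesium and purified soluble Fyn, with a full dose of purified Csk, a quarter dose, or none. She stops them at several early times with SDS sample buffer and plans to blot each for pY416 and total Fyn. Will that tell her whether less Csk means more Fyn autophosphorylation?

Before you answer, ask whether her sample hides a pool of kinase that Csk never reaches. In a cortical neuron, that is a real concern. Csk is recruited to the plasma membrane, while some Fyn sits near the nucleus, so a knockdown can activate the membrane pool and hardly move pY416 in the lysate. There you would biotinylate the cell surface and compare the kinase that comes down on streptavidin with the input.

But look at what she has in the tube. These are purified, soluble proteins, mixed together. Every Fyn molecule has the same access to Csk, and an aliquot represents exactly the population she cares about.

So yes, her plan is sound. She should choose loads that keep the bands unsaturated, divide pY416 by total Fyn in each lane, and compare Csk doses at matched times across independently assembled reactions. A time-zero lane will show how much phosphate the enzyme started with. Stopping with SDS is fine too, because she has no protein complexes to preserve.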